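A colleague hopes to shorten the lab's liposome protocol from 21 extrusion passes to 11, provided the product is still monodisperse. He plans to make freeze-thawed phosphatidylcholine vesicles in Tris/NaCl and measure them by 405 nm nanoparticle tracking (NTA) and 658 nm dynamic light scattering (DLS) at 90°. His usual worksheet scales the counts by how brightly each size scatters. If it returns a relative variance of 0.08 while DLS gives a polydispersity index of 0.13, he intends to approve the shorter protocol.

Those readings would not justify the change. Scaling by brightness converts the NTA distribution to intensity weighting, and for extruded phosphatidylcholine vesicles the thin-shell version of that step typically leaves relative variance about 40% beneath the polydispersity index. It also does little to align the mean sizes. A value of 0.08 is therefore just what a batch with an index of 0.13 would be expected to produce, and it offers no independent evidence that 11 passes are enough.

He should remove the scaling and work from the same videos. After rejecting short tracks, he should estimate number fractions by iterative maximum likelihood, initialized uniformly and halted when the chi-squared comparing observed and predicted mean squared displacement histograms changes by less than 1%. The mean of those fractions belongs beside the cumulant DLS diameter, and their variance over squared mean beside the index. He should expect this width to sit nearer the DLS value.

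With DLS at 0.13 against a cutoff of 0.1, he should decline the 11-pass protocol and keep the present one.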